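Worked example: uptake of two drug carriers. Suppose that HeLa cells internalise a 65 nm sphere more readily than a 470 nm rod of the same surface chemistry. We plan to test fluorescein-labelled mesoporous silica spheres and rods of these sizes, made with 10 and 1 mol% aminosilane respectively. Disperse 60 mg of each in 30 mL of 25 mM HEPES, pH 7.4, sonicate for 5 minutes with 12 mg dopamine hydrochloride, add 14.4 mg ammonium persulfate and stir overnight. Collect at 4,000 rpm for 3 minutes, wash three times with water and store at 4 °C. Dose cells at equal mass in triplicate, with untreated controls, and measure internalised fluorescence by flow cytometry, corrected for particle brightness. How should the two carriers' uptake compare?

The spheres' advantage requires cells to meet individual particles. Polydopamine is adhesive, however, and this overnight coating has no stabiliser to stop particles sticking together. The collection step is telling: single 65 nm spheres would sediment only roughly a millimetre or less in that spin, so the pellet will consist mainly of clumps. The different aminosilane contents may also make the two carriers clump differently. Aggregates settle onto cells faster and are internalised differently, which brightness correction cannot fix. We should stabilise the coating with PEG, spin harder, and check size in culture medium by light scattering before dosing.

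As prepared, either carrier could show higher uptake, and the difference could not be attributed to individual particle size or shape.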